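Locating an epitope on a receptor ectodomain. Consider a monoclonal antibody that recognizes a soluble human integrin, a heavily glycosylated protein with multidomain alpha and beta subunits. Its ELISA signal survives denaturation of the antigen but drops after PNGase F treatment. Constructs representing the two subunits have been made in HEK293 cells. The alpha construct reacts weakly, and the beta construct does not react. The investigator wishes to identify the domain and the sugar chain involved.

Assay the individual domains of both subunits beside the intact ectodomain. Following alpha alone could miss the site, since a negative subunit can contain a strongly binding domain, even when both come from one cell line. How often this happens is unknown. In each reactive domain, remove every N-linked site separately, including those bearing complex glycans. Divide each mutant's titration area by the wild-type area, and take low ratios as candidates. Because fragments can bind through incidental sugars, repeat those mutations, singly and combined, in the intact ectodomain before assigning the epitope.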